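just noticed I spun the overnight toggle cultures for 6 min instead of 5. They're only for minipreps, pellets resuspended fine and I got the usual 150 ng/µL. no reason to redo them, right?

Right, there's no reason to redo them. An extra minute just packs the cells slightly tighter and does nothing to the plasmid. They resuspended well and gave your usual yield, so use the preps as planned.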